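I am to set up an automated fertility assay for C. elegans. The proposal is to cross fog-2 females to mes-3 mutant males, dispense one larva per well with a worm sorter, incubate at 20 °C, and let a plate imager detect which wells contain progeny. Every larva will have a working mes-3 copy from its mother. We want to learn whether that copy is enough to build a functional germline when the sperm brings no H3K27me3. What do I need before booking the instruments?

The mothers catch my attention, because they carry neither a mes-3 mutation nor fem-2(ts). Fathers lacking MES-3 sire mostly sterile hermaphrodites when the mother is mes-3/+; fem-2(ts), even if the offspring inherit a working copy. Both maternal mutations are reportedly needed. Wells full of progeny might therefore reflect our mothers or our temperature, and I could not credit zygotic MES-3. The imager has no way to tell those explanations apart.

I need the established cross on the same run, so these are my steps.

1. I will keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C.
2. I will move L4 hermaphrodites to 24 °C and take their feminized, GFP-positive daughters as mothers.
3. From the stock at 15 °C, I will pick first-generation GFP-negative males, whose sperm lack H3K27me3, and GFP-positive heterozygous males as controls.
4. I will mate each kind of male separately and grow the offspring at 15 °C.
5. I will record GFP as each larva is dispensed, so that I can separate homozygotes from heterozygotes. I will exclude wells with males and allow for slow development before calling a well sterile.
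6. Within each offspring genotype, I will compare sterility between the two kinds of father.

With homozygous fathers, I should see sterility in roughly nine tenths of homozygotes and three quarters of heterozygotes. The control fathers should give mostly fertile offspring. That contrast shows an effect of the father's lack of MES-3, for which the missing sperm mark is the probable but unproven carrier.

Neither fog-2 nor rearing at 20 °C is established for this effect. If the group still wants fog-2, I will raise mes-3/+; fog-2 mothers beside the fem-2 mothers at 24 °C, match their mating age, use both kinds of father and rear at 15 °C. I will switch only if high sterility appears with homozygous fathers alone. The first booking goes to the fem-2 cross.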